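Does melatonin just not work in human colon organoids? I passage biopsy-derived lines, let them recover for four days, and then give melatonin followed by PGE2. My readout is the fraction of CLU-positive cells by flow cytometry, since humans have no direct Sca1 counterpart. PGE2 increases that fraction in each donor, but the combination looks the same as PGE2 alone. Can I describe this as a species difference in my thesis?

Not yet, because culture age could explain it. In mouse small intestinal organoids, YAP is active for around three days after plating and then subsides. Melatonin appears to sustain that activity, and late addition can abolish its enhancement. PGE2 remains effective afterward, so your positive control leaves this possibility open.

The evidence is limited to one compound at high concentration in mouse cultures, so measure your own window. Fix untreated organoids daily through Day 4, or longer if needed, and stain for nuclear YAP. If there is an early peak, begin melatonin before it declines, and run your present schedule in parallel.

At each starting age, give melatonin or vehicle for 24 hours, then refresh with or without a nonsaturating PGE2 dose for another 24 hours. The mouse reference concentration is 500 µM, so check viability in your lines. For each donor, calculate (combination − PGE2 alone) − (melatonin alone − vehicle) using age-matched wells, and measure YAP targets too.

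Until then, report no enhancement with Day 4 addition, with earlier addition untested.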